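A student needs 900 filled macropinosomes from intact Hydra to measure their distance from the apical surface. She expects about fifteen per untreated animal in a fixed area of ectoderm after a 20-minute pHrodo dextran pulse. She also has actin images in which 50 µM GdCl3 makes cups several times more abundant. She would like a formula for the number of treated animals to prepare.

Begin with how each count arises. Let cups form at rate r in the imaged area and persist for a mean time L. At steady state, the number visible is

C = rL.

Let a fraction f close successfully. Vesicles then form at rate rf. Over a pulse of length T, with a fraction d of those vesicles remaining detectable at imaging, the count is approximately

V = rfTd.

Substituting r = C/L gives V = CfTd/L. For equal pulses, mark treated values with primes and divide by the control:

V′/V = (C′/C) × (L/L′) × (f′/f) × (d′/d).

The actin images supply only the first factor. Using it as the vesicle gain assumes that the other three multiply to one. Yet tripling the lifetime alone would triple the cups and add no vesicles. Tripling initiation while closure falls to a third would do the same. Poor acidification could also lower d, since pHrodo brightens at low pH.

For 50 µM gadolinium in intact Hydra, cups rise markedly while filled vesicles show no detectable increase after 20 minutes. Which factor is responsible is unknown, but the sensible planning value is V′/V = 1. For a target of M vesicles,

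N = M/V = 900/15 = 60 animals.

Had she assumed a k-fold gain and used N/k animals, she would collect (N/k) × V = M/k vesicles. With k = 3, that is only 300.

The uptake evidence covers one dose and pulse length and allows a modest change. To measure V′/V herself, she should pulse both groups in parallel, wash, relax in 2% urethane and image at once. She needs at least three independent preparations of about ten animals per condition, analyzed with animals nested within preparations. Only a gain in that assay justifies replacing V with V′. Until then, she should prepare 60 and check the first treated batch.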